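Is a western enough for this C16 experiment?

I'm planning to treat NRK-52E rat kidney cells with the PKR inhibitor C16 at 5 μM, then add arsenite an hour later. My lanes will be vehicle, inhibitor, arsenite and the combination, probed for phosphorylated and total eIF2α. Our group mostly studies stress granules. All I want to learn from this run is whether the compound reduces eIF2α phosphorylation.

Yes, your blot answers that directly. The trouble with C16 comes when people infer reduced signaling from missing granules. In NRK-52E cells, 5 μM eliminates granules without reducing eIF2α phosphorylation and displaces the proteins HuR and TIA-1 from the nucleus. Blaming PKR for granule loss therefore takes phosphorylation data, HuR imaging and a genetic test.

You are asking only about phosphorylation, and you are measuring it. Run your four lanes with the usual replicates, normalize phosphorylated to total eIF2α, and report the comparison.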